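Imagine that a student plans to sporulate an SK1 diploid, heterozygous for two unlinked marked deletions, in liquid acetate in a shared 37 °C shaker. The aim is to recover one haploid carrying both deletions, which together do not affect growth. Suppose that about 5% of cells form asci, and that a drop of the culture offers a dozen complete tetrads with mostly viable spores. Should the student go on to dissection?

**1. What is the usual approach, and where can it mislead?**

The usual approach is to sporulate in liquid and use whatever asci appear. Near the upper temperature limit, this can badly understate what a strain can do. At 37 °C, SK1 generally stays below a tenth in liquid, whereas most cells sporulate after YPD pregrowth and ten days on acetate plates. Plates are thus the default for measuring sporulation in the heat or obtaining many spores there.

**2. Does the low efficiency matter for this student?**

It does not, because the goal is one haploid and the culture already supplies enough tetrads. With two unlinked deletions, a quarter of the spores should carry both. Twelve tetrads contain 48 spores, so about twelve should have the desired genotype, leaving a good margin for some to die.

**3. What should the student do next?**

Starting again on plates would cost ten days and deliver the same strain. The student should dissect the tetrads from the liquid culture, check the markers and mating type, and keep a confirmed double mutant.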